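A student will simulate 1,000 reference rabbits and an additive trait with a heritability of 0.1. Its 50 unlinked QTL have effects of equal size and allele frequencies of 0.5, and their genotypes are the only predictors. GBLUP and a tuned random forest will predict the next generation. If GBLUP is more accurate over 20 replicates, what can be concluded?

**Model answer:** A short list of causal loci suggests that a method able to select predictors might overtake one that treats them equally. Indeed, with about 50 additive QTL on a genome-wide panel, forests can beat GBLUP, particularly with few records and low heritability. They fall behind as QTL increase and GBLUP stays put. Their edge probably depends on some predictors being far more informative than the rest.

No such inequality exists here. Each locus contributes 2p(1−p)a², which is identical for all 50, and there are no irrelevant markers to discard. GBLUP's linear model with equal variances suits this trait, and the trees have nothing special to find. The student can accept the ordinary conclusion that GBLUP is the better predictor in this design, with no further runs.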